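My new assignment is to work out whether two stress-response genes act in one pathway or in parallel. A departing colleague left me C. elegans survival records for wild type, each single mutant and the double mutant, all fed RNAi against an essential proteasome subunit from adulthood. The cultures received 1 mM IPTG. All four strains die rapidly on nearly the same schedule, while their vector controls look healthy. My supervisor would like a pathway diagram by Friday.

Severe loss of an essential function can kill protected and unprotected animals alike. So I can't infer a shared pathway from the double resembling the singles, especially when wild type resembles them too.

I need partial knockdown. I'll compare 0.25 and 0.1 mM IPTG with the original dose, adjusting the plates accordingly, and seek a wild-type lifespan around 80–85% of its vector control. That figure is borrowed from synthetase RNAi, so I'll check that the singles actually separate from wild type. Only then can the double's fractional loss inform my diagram.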